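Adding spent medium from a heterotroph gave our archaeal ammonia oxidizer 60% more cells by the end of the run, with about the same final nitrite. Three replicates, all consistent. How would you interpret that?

I'd read it as a higher cell yield per ammonia oxidized. Matching nitrite is expected if both cultures exhausted their ammonium, so the same energy supply produced more cells. That alone doesn't demonstrate mixotrophy. I'd consider these explanations, in order:

- The spent medium relieved stress, most likely by removing hydrogen peroxide, to which many of these archaea are sensitive. Your controls may have run short of scavenger and stopped dividing while still making nitrite. Catalase at about 10 U/mL or enough pyruvate should then reproduce the gain, with little further benefit from spent medium. Pyruvate is consumed as it scavenges, so try at least 0.5 mol per mol of total ammonium, a working ratio for Nitrososphaera viennensis that may differ for your strain.
- It supplied organic carbon or growth factors that save biosynthetic effort. Suspect this if the benefit persists with catalase present, then try vitamins and amino acids separately.
- The cells are smaller, with no extra biomass. Compare cell size and total protein.
- The extra counts are heterotrophs or particles. Filter the spent medium at 0.1 µm, incubate some uninoculated, and confirm the increase by archaeal amoA qPCR or FISH.

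Check the last two first, using saved samples if you have them. Then run untreated, spent medium, catalase, and catalase plus spent medium in triplicate, alongside a control given unused heterotroph medium, since its ingredients could be responsible. Plot cells against nitrite throughout growth, because a single endpoint can mislead if the controls have begun to lyse. Control counts that level off while nitrite rises would fit a scavenger shortage. If the gain survives all that, look for incorporation of carbon from heterotroph cultures grown on 13C substrate.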